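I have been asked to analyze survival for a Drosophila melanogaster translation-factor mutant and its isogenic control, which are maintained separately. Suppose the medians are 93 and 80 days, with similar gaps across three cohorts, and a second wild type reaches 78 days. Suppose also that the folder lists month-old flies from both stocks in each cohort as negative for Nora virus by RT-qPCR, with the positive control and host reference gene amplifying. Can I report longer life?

Data like these come from collecting adults out of two sets of bottles, aging them in vials and counting deaths at each transfer. Each genotype therefore brings its own microbes along. That misleads when an infection, most likely Nora virus though perhaps another microbe, shortens the control's life and flatters the mutant. A positive test or an unusually short-lived control would have me bleaching embryos from both stocks and starting over.

Here, both stocks are negative in every cohort. The flies were old enough for a meaningful test, and the assay controls worked. The control's 80 days also sits within the healthy range of about 70–90 and agrees with the other wild type. I have no reason to spend weeks cleaning these lines.

I'll draw Kaplan–Meier curves and fit a Cox model stratified by cohort, accounting for shared vials. The median gain is (93 − 80)/80, or about 16%. Provided the confidence interval supports a benefit, I'll report the mutant as longer-lived and recommend genetic rescue to tie the effect to the gene.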